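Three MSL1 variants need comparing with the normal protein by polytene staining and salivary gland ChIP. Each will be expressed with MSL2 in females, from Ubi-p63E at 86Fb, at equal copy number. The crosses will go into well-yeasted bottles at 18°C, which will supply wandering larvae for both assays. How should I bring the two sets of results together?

Position effects would be most people's concern, but every construct occupies the same landing site. Merging assays does call for thought, because material prepared under different conditions may contain different amounts of the protein, and a surplus can conceal a defect.

With this promoter and site, MSL1 and MSL2 run higher at 18°C than at 25°C, unlike typical GAL4/UAS expression. The reason is unknown, but it means that cool-reared spreads could flatter a variant whose ChIP came from warmer bottles.

That requires two rearing temperatures, and I have only one. The same bottles provide the same sex, stage and tissue for both assays, so there is no temperature-dependent dose difference to correct.

I'll proceed in the ordinary way, scoring spreads blind and expressing each variant's X staining and ChIP enrichment relative to the normal protein. Then I'll read the two side by side as descriptions of the same material.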